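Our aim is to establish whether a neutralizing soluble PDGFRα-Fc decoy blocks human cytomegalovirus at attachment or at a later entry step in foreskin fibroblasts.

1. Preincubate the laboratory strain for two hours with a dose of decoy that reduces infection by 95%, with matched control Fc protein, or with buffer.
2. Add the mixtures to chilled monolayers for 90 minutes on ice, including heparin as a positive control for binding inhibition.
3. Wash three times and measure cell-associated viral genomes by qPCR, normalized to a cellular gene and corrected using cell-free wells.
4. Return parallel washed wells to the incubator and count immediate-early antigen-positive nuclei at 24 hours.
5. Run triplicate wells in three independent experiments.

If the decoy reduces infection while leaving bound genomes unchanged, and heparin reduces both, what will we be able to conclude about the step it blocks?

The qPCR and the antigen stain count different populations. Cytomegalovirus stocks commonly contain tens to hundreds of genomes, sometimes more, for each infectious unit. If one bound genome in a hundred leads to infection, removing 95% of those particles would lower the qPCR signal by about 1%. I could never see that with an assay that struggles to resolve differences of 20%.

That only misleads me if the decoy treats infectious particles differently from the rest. I have no particular evidence of that, and there is a gap even if every particle behaves alike. Would the virions counted on ice also stay attached at the temperature where infection happens? Chilled cells may hold them mainly through heparan sulfate, with firm receptor binding developing in the warmth. The decoy mimics a receptor, so that later stage of attachment is a plausible target, and this qPCR could be blind to it. A working heparin control would validate only the detection of initial tethering.

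The experiment therefore needs a binding arm at 37°C. I would expose cells to the same three mixtures, using virus with differently labelled capsid and envelope, then wash and count surface and internal particles together. A lower total with decoy would suggest weaker stable attachment. Separately, a lower proportion of capsids lacking envelope would indicate impaired penetration, which might accompany it.

Until then, I would conclude that the decoy neutralizes without reducing binding on ice, and leave the choice between attachment and later entry unresolved.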